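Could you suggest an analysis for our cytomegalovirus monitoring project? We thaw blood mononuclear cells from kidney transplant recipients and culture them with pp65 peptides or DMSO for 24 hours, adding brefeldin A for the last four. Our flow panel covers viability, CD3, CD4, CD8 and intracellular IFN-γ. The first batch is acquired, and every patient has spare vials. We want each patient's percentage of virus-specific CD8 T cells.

I would use those spare vials. Over 24 hours, IFN-γ from true responders can switch on mucosal-associated invariant T (MAIT), γδ and NK cells, which may become most of the producers. Your panel cannot separate the first two from conventional T cells, and most MAIT cells carry CD8. Subtracting DMSO leaves the error intact because that well lacks the initiating response.

The simplest repair is to stimulate for about eight hours. If you must keep 24, extend the panel and proceed as follows.

1. Select live, single CD3+ lymphocytes, which removes NK cells.
2. Discard TCRγδ+ events.
3. Discard MAIT cells, defined as both Vα7.2+ and CD161-high.
4. Gate the remaining CD8+ cells and calculate their IFN-γ+ percentage.
5. Subtract the identically gated DMSO value.

Check that MAIT frequency is similar in both wells, since cells that lose markers could escape exclusion. The evidence for this effect comes from SARS-CoV-2 spike peptides, so establish its size for pp65 by running a few patients at both durations, with and without the exclusions.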